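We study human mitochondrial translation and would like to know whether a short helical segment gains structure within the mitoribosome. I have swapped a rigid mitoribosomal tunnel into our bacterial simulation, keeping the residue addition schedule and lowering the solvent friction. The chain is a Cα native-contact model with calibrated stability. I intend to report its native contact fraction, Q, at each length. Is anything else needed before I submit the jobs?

Yes, the schedule needs validating again. A growing chain has to move outward to admit each residue, and your new tunnel and friction probably alter how quickly it does so. You might expect an overly brisk schedule merely to miss some helix, but it can also create extra contacts, seemingly because the chain backs up. That can happen even when folding proper comes after release.

Begin with the real time per residue × (simulated refolding time / experimental refolding time), using your new friction. Time the escape of released chains too, as a loose indication of whether that interval is much too short.

Then do the essential check. Collect 30 to 50 independent runs at that interval and at ten times its length, and compare mean Q, with error bars, residue by residue. Slow down until the pair agree, and use the shortest interval that passes.

The backing-up explanation is not firmly established. If faster runs show more contacts, see whether their tunnel holds more residues at equal length, and whether pausing synthesis or deleting the ribosome removes the difference.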